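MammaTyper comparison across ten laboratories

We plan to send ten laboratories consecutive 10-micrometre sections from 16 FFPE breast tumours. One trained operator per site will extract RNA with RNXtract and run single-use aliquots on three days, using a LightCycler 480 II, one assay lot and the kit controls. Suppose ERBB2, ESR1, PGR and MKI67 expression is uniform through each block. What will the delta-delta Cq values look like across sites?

With expression uniform through each block, every site starts from equivalent material, so any differences must arise in handling. The first candidate is local extraction. Paraffin removal, heated lysis, bead binding and elution will give somewhat different yields in different hands. However, each target is normalised to the reference genes B2M and CALM2 in the same eluate. Halving the yield delays targets and references by about one cycle each, leaving their difference unchanged. Yield would matter only if it fell far enough to bring a transcript near its detection limit, which is unusual for a 10-micrometre section with adequate tumour.

The same steps can also change RNA quality. Heat reverses formalin adducts but fragments RNA, cut sections oxidise slowly during shipping, and residual wax, wash alcohol or beads can inhibit the reaction. To bias the result, these would have to affect targets and references differently by a sizeable fraction of a cycle. Fixation, the main source of damage, is shared by all sections of a block, the amplicons are short, and every site uses the same extraction chemistry. The remaining differential effect is probably a few tenths of a cycle at most.

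Storage and measurement add a little more. Tube walls can adsorb RNA, but with little preference among these transcripts, and single-use aliquots avoid repeated thawing. A common instrument model and assay lot limit run offsets, and the calibrator subtraction removes much of what remains.

The delta-delta Cq values should therefore agree closely across the ten sites for all four markers, even where raw Cq values differ. A rough expectation is a total SD of 0.2 to 0.5 cycles, with little systematic site bias, against differences of several cycles between tumours. Scatter will be somewhat greater for very weakly expressed transcripts, and discordant positive or negative calls should be largely confined to tumours lying close to a cutoff.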